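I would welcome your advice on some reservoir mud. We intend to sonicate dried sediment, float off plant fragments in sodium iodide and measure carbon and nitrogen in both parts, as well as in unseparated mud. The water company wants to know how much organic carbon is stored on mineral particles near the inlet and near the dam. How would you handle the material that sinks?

Figures from rinsed material could understate storage. In topsoils, three washes remove about a tenth of total organic carbon, from almost none to a fifth. That isn't established for mud, so compare washed and unwashed replicates before adopting rinses.

Assay the reagent for carbon and nitrogen, and confirm the analyser tolerates salt. Dry, weigh and homogenise the drained fraction. Multiply concentration by mass, both including salt, and divide by starting dry mass. Nitrogen needs a separate recovery check, even with nitrogen-free iodide. Unless your comparison excludes a meaningful loss, report carbon unwashed.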